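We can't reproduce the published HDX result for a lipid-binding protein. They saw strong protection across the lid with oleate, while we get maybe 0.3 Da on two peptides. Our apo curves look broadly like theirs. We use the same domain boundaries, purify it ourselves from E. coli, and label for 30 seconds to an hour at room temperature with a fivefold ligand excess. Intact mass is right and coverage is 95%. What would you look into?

I'd first suspect that your protein already carries E. coli lipid. Denaturing intact mass would miss it, and broadly similar apo curves don't exclude it.

1. Check by native MS or lipid extraction, and compare early lid uptake with theirs. If occupied, delipidate with Lipidex 1000 at 37 °C, or their method, and confirm folding.
2. Calculate occupancy after dilution into D2O, since fivefold excess doesn't guarantee saturation. Aim above 90%, with oleate in the labelling buffer too.
3. Oleate sticks to plastic and aggregates, so prepare it fresh in glass and match solvent between states.
4. If the lid is fully exchanged by 30 seconds, try 3 to 10 seconds on ice.

If protection stays weak, confirm binding independently and ask the authors for their purification details.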